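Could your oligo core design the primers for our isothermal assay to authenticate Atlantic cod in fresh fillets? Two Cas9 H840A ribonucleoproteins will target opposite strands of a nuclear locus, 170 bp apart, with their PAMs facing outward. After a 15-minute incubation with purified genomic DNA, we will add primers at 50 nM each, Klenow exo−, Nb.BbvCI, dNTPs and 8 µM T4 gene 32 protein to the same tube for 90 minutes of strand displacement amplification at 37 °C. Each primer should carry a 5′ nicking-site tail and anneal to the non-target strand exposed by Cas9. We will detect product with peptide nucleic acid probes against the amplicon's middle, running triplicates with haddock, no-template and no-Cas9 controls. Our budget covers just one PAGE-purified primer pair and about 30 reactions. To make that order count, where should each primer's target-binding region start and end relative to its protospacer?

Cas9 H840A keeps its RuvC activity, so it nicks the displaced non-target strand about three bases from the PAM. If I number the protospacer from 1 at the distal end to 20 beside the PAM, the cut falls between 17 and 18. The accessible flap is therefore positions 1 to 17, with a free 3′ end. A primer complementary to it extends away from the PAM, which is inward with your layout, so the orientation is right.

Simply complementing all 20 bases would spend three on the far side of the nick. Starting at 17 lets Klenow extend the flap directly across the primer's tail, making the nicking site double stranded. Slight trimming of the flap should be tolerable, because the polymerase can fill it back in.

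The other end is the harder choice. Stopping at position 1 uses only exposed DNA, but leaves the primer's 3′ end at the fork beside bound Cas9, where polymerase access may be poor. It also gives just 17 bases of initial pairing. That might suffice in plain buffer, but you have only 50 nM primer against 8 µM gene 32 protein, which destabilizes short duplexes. Both concerns favour extending into the neighbouring duplex, which the primer could invade once anchored on the flap. How far depends on what it must bind next, so where does the strand made from the opposite primer end? Everything stays in one tube, and Cas9 releases DNA very slowly. There is a real risk that it blocks the arriving polymerase near position 1. The new strand would then carry none of this flap's sequence, and exponential amplification would depend wholly on the primer's 3′ extension. A handful of bases could not hold it, however good the whole primer's melting temperature looked.

With only one order available, I would make each extension a competent primer by itself. After the 5′ nicking tail, start opposite position 17, complement the non-target strand through position 1, and end about 20 to 25 bases into the DNA between the sites. Adjust that endpoint until the extension alone has a predicted melting temperature comfortably above the reaction temperature, say over 50 °C, as an allowance for gene 32 protein. Check the pair for complementary 3′ ends before ordering.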